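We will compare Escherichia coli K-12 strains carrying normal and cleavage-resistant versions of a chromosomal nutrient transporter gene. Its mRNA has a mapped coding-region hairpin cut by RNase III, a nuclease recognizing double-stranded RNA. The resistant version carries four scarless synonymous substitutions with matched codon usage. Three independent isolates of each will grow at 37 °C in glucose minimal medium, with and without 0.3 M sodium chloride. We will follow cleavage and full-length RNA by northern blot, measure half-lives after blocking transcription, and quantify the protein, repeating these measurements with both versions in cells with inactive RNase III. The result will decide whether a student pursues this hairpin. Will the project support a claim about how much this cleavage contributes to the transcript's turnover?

The claim depends on whether the four substitutions change decay specifically by preventing RNase III cleavage. Might they do something else? Synonymous changes can alter folding, ribosome movement or access for RNase E, even with matched codon usage. However, both versions will also be measured with RNase III inactive. A difference caused by cleavage should disappear there, while an unrelated effect should persist. The design can tell these apart.

Could losing RNase III confuse that comparison? The enzyme processes ribosomal RNA and regulates PNPase, so its loss changes growth and RNA decay broadly. But the two alleles are compared within each background, where they share those disturbances. The main estimate comes from cells with normal RNase III, and the northern blots will show whether the resistant version really escapes cutting.

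What if salt changes transcription and only appears to change stability? Abundance reflects both synthesis and decay, so that would undermine a study of RNA or protein levels alone. Here half-lives are measured after transcription is blocked, and each salt condition has its own allele comparison. Any effect of the block itself should be largely shared, and following the full-length band keeps lingering fragments out of the estimate.

Can those half-lives give an actual contribution? Competing decay routes have approximately additive rate constants, each total being the natural logarithm of two divided by the half-life. If, for example, resistance lengthened the half-life from two minutes to four, the cleavage would account for about half of normal turnover. If other nucleases dominate, the difference would be small, and three independent isolates would put an upper limit on it. Either outcome would tell the student whether this hairpin merits more work.

Yes, I am fairly confident that the project will support a quantitative claim for these growth conditions, whether the contribution proves large or small. The existing comparisons cover the plausible alternative explanations, so the work should proceed as designed.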